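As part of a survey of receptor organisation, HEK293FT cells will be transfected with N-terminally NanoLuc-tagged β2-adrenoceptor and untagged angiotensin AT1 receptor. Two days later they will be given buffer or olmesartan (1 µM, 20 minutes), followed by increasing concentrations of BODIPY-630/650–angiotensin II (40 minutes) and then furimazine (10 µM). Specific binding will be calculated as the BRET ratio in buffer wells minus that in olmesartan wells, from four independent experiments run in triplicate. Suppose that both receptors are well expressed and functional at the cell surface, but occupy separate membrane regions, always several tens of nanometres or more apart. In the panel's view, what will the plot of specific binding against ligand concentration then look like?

The plot will be essentially flat at zero, with only experimental scatter and no saturable component.

The fluorescent angiotensin will bind AT1 normally, and olmesartan will block it, but the assay reports only binding close to NanoLuc. Transfer efficiency falls with the sixth power of distance. Taking a rough Förster distance of 5 nm, efficiency at 30 nm is about 0.002%, which is far too small to detect here. Raw ratios may rise with concentration as free or membrane-associated ligand approaches the donor, but this happens equally in buffer and olmesartan wells and cancels on subtraction. The flat line would therefore reflect receptor separation despite normal AT1 occupancy.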